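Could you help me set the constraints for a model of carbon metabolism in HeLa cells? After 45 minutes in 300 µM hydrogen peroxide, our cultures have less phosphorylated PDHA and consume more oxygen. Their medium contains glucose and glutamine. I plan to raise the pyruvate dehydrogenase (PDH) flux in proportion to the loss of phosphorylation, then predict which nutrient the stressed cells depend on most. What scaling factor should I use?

Under peroxide stress, PDHA phosphorylation and PDH activity can fall together. Reversible oxidation of three cysteines in DLAT, the E2 subunit, inhibits even the dephosphorylated complex, while glutamine can fuel extra oxygen consumption. Your scaling would probably move PDH in the wrong direction and understate glutamine dependence. Build the constraint from these measurements instead.

1. Start with enzyme activity, which matters most. Prepare mitochondria with phosphatase inhibitors, avoiding reductants that could reverse the effect. Divide treated activity per unit protein by the control value. Keep seeding and timing identical, as cells can remove most of the peroxide within half an hour.

2. Supply carbon-13 glucose for five to ten minutes and calculate labeled citrate divided by labeled pyruvate. Use the change from control as a relative check on modeled flux.

3. Repeat respirometry with and without a glutaminase inhibitor. If glutamine is masking the deficit, peroxide should lower respiration once that route is blocked.

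4. Examine DLAT in parallel cultures. Lyse with N-ethylmaleimide, reduce with DTT, then tag with PEG-maleimide, clearing excess reagent between steps. Blot beside a sample lacking DTT. Divide each of up to three DTT-dependent shifted bands by the unshifted band in its lane.

5. Establish the cause before encoding it. Inhibition despite dichloroacetate argues against phosphorylation. Trolox rescue favors oxidation, though Trolox can also lower phosphorylation. The best test is replacing DLAT with the C488S/C586S/C618S mutant, which should resist peroxide. Its baseline activity is higher, so give each line its own untreated reference.

The mutant evidence comes from HEK293T cells, and findings elsewhere are mixed, so let your HeLa measurements decide the bound. Until then, run the model across a range that includes substantial PDH inhibition, and treat the nutrient prediction as provisional.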